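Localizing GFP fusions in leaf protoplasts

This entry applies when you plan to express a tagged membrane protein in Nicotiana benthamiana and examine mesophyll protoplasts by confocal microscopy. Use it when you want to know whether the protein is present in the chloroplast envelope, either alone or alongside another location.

1. Question any green chloroplast outline, because the organelle can generate one itself even though chlorophyll emits mainly red.
2. Compare its fluorescence lifetime with that of definite GFP, because decay separates the tag from background.
3. Without lifetime equipment, image many identically treated GFP-free cells from two preparations at matching settings, to measure native rim brightness.
4. Check position with markers, because adjacent cytosol and membranes can also encircle chloroplasts.
5. Record envelope localization only for signal on that membrane that has GFP's lifetime or clearly surpasses the controls.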